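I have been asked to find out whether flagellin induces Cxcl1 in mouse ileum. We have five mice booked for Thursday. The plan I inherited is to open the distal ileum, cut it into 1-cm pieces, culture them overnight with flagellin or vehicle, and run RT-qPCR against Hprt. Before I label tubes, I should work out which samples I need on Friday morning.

I need two RNA tubes per well. Villi detach overnight and could carry the whole detectable response, so lysing only the tissue might give me a false negative with normal Hprt. I will pool the medium with the tissue and well rinses, spin at about 500 × g for five minutes at 4 °C, and lyse the pellet separately from the segment. A pilot pellet under the microscope will confirm recovery. On Thursday, I must also match treated and control pieces within each mouse for Peyer's patches, since villi from patch-bearing pieces can respond more strongly.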